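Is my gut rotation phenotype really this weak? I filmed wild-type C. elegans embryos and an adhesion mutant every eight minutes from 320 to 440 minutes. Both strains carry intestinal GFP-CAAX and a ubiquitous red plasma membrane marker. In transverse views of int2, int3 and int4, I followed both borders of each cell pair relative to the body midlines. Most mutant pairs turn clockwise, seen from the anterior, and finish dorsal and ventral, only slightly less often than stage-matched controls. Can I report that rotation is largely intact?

The natural first move is to compare the fraction rotated in mutant and wild type, and here that is the right one.

A weak rotation phenotype deserves suspicion when it comes from DIC or fluorescent images of nuclei. Two nuclei can settle above and below the lumen while their cells still occupy the left and right sides, so an almost universal failure can pass for an occasional one. Your GFP-CAAX labels membranes, however, and you followed both borders against the midlines. You watched the cells themselves turn. Your movies also begin before rotation does, so you know which cell started on the right and have not counted backward turns as normal.

Go ahead with the scores you have. For each ring and genotype, tabulate normal, reversed and absent rotation, and give the proportions with confidence intervals. Keep the three rings separate, since rings from one embryo are not independent. A few incomplete wild-type embryos are expected. You can report that rotation of int2 to int4 is largely intact in this mutant.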